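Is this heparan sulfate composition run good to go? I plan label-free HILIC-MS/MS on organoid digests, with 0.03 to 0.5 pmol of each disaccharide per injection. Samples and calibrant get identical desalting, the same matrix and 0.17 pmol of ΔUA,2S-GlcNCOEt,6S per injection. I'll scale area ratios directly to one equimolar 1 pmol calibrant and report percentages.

Best answer: People will mention ion suppression, but your matched matrix largely covers that. Look at your assumption that zero analyte gives zero signal, when every vial contains an added chemical cousin. Anything the cousin contributes is a fixed surcharge, trivial on large amounts and overwhelming on small ones.

For you, that falls on ΔUA,2S-GlcNAc,6S, one CH₂ from the internal standard. Its percentage would climb as input drops, making small organoids seem different in composition.

The standard's background, perhaps an impurity, can keep this disaccharide unmeasurable below about 0.25 pmol, while even the delicate trisulfated one works at a tenth of that. So open the queue with replicate blanks containing just the spike. With R as analyte area over standard area, use:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank)

Treat the results as semi-quantitative. Dilute one digest at constant spike to see whether that disaccharide's share rises, and list anything indistinguishable from the spiked blank as not detected.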